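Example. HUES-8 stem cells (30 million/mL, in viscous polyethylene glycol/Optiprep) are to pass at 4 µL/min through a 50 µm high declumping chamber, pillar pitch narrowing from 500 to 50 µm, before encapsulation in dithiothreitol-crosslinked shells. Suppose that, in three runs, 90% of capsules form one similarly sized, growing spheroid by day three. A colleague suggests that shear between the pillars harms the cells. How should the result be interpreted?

Your colleague's concern is reasonable in principle, since pluripotent cells are fragile and a viscous carrier raises the stress at a given flow. As a rough estimate, sending the whole 4 µL/min through one 50 by 50 µm opening would give about 27 mm/s and a wall shear rate of 3,000 per second. Assuming a viscosity of 10 mPa·s, that is about 30 Pa. A pillar array shares the flow among many openings, so a few pascals is more realistic, somewhat more if the gaps are much narrower than the pitch. Each passage lasts only milliseconds to tens of milliseconds. That is comparable to ordinary pipetting, and well below the hundreds of pascals or more generally needed to rupture cells in brief exposures.

The other question is whether spheroids could conceal losses. At 30 million cells per mL, a core a few hundred micrometres across would hold roughly hundreds of cells, so it could form a spheroid despite some deaths. Your 90% is therefore a capsule success rate and does not give the fraction of cells surviving. However, damage severe enough to undermine the process should leave failed aggregates, small or erratic spheroids, or stalled growth. You see the opposite in three runs, and any modest early loss could just as well come from dissociation itself.

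I would take the result at face value: the chamber and encapsulation process deliver viable, proliferating HUES-8 cells evenly enough to produce uniform single spheroids in 90% of capsules. Shear is unlikely to be causing harm that matters for this purpose, and there is no reason here to change the flow or pillars. You would need a viability comparison before and after the chamber only if you wanted to quote a per-cell survival figure.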